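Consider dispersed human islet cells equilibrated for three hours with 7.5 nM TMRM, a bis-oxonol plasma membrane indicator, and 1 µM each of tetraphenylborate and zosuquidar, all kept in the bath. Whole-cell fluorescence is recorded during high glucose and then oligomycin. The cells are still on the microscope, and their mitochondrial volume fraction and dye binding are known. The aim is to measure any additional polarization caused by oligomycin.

The dye concentration determines how to proceed. With quenching loads of rhodamine 123, whole-cell analysis assumes constant mitochondrial brightness. Oligomycin can violate that assumption and imitate hyperpolarization, making a nuclear readout necessary. At 7.5 nM, however, TMRM is unquenched. Fluorescence follows the amount of dye, so that artifact does not apply and whole-cell measurements are appropriate.

Finish with the standard calibration. Record 20 minutes of TMRM decay in valinomycin, antimycin, and oligomycin. Raise potassium stepwise to 80 mM, then depolarize completely with paraformaldehyde and gramicidin in high potassium. Fit both background-subtracted signals with a kinetic dye-redistribution model, supplying the volume fraction and binding values. The model is needed because TMRM moves slowly and also responds to plasma membrane potential.

Subtract the magnitude of the potential in glucose from its magnitude after oligomycin. For scale, glucose itself usually adds around 40 mV. A further increase can be accepted as hyperpolarization. An unchanged value suggests that potential was already near its ceiling and does not show that ATP synthesis was absent.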